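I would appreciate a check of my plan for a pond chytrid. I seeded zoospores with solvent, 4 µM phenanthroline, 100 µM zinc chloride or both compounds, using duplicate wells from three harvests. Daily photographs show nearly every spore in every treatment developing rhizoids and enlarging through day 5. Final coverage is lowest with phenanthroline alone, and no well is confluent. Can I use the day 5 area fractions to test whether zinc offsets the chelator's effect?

The standard analysis compares coverage while the compounds are still present, and its weakness is that arrested spores look much like dead ones. When a chelator halts development, a metal can preserve life without increasing area. Detecting that requires several further days in plain medium.

Your photographs, however, show nearly all the spores developing under every treatment. There is no sizeable stalled population whose survival could be hidden. Your area differences reflect growth, so go ahead with the day 5 data, without a recovery phase.

Take the area fraction for zinc plus phenanthroline and subtract that for phenanthroline alone. Test the difference in a beta mixed model containing zinc, chelator and their interaction, with harvest as a random effect and one value per well. Give a confidence interval, and correct for any additional comparisons. Also compare zinc alone with solvent to see whether it stimulates growth generally.

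A positive difference supports the statement that zinc improves growth during exposure. It leaves the mechanism open, because the added metal could just be reducing the amount of free chelator.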